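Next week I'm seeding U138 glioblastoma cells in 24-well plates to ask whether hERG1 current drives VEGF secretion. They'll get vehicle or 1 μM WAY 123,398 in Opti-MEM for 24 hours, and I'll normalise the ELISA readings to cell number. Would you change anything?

Add 5 and 40 μM. Although 1 μM blocks well in saline, it loses much of that effect within 15 minutes in warm Opti-MEM. Expect no clear VEGF change at 1 μM, a decrease at 5 μM and roughly a halving at 40 μM. Confirm block by applying the incubated media to voltage-clamped hERG1 cells, against drug-free medium. High doses also inhibit EAG channels, so include an EAG-positive, hERG1-negative line at 40 μM, another blocker and another secreted product. Treat a null at 1 μM alone as inconclusive.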